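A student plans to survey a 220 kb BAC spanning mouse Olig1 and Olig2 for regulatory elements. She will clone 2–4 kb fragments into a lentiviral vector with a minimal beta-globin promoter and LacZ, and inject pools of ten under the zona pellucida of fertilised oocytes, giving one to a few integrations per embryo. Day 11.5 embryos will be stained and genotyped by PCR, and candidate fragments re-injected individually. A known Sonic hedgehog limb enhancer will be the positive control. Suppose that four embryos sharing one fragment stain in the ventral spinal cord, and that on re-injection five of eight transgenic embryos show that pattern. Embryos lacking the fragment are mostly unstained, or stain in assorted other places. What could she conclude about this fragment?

It helps to follow the fragment from the virus to the blue cells. It first integrates at a more or less random site, where a neighbouring enhancer could drive the minimal promoter. That readily explains the assorted staining in other embryos. To explain her result, though, independent integrations would have to capture ventral spinal cord enhancers in four embryos and then in five of eight more, while rarely doing so without this fragment. That is very unlikely, and the same comparison argues against a pattern built into the vector.

In the pooled round, an embryo can also carry several fragments, so staining could be credited to a passenger, especially if PCR misses a mosaic integration. Individual re-injection removes that ambiguity because the candidate is the only test fragment present.

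Finally, the provirus has to reach the relevant cells and stay active long enough to make beta-galactosidase. Late integration, silencing or an unfavourable site can leave a PCR-positive embryo unstained. These losses mainly produce false negatives, so three embryos without the pattern are unsurprising and don't undermine the five with it.

She can conclude that the fragment contains an enhancer sufficient to drive reproducible ventral spinal cord expression from a heterologous promoter at day 11.5. That fits well with the expression of Olig1 and Olig2 and makes it a good candidate regulator of the locus. The assay doesn't establish which gene it controls or whether it is required in its native position. Sections co-stained for Olig2 would show whether the activity lies in the expected progenitor domain, allowing for beta-galactosidase persisting in descendants, and deleting the endogenous element would test necessity.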